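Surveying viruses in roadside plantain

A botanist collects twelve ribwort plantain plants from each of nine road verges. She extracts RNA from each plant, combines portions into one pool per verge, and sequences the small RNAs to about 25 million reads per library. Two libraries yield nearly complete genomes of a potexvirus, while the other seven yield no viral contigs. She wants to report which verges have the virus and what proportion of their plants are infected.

The libraries have identified a virus, but counting infections requires individual tests. It may seem that one twelfth of a strong library's signal would be unmistakable in any other. However, viral small RNA yield depends on both the amount of virus and the activity of the host's silencing machinery. Similarly infected pools of one species can differ a thousandfold, and a deep library can look negative when most of its plants are infected.

Proceed as follows.

1. Reserve part of every plant's extract before pooling.
2. List candidate viruses from contigs in any library and from earlier local surveys. Include recently described regional viruses in the search database.
3. Map every library against every candidate. Record contigs, genome coverage and reads per million (mapped reads ÷ total reads × 1,000,000). A working rule flags a virus on any two of a contig, over 200 reads per million and over 60% coverage. Failing this rule does not show absence.
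4. Test all nine pools for every candidate by RT-PCR, including the seven without contigs. First check the primers against the assembled sequences.
5. Run positive and negative controls, and sequence the products, since host sequences can give bands of the expected size. Re-extract surprising positives to check for contamination.
6. Test all twelve plants in each RT-PCR-positive pool. Report positives divided by plants tested, with a binomial interval.

Where the methods disagree, examine read lengths. Abundant, genome-wide reads of 21–22 nucleotides support active silencing, but sparse reads with mixed lengths or a 24-nucleotide peak also occur in positive pools.

Evidence on how often sequencing misses infections is thin, and step 4 provides a check for your own host. RT-PCR itself detects RNA without proving replication. If it cannot be done, report at least one infected plant at each of the two verges, and record the others as "not detected by small RNA sequencing; number infected undetermined."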